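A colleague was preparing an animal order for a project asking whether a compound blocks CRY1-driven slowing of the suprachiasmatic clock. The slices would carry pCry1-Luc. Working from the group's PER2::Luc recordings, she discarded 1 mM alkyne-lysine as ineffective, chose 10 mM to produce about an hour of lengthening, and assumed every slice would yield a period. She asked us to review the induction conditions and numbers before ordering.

The order needs revising, because its dose choices assume that the two lines are equally sensitive.

First, check what the reporters alter. PER2::Luc fuses luciferase to a binding partner of CRY1, while pCry1-Luc keeps that partner intact. Expect a larger response in the new slices, however alike the resting periods look.

Second, move the predictions up by 0.7–1 h between 1 and 10 mM. This is the correction that matters most. Her chosen dose may give around two hours, double her target, while the discarded dose may supply nearly the hour she wants. Multiplying the old null would hide that possibility.

Third, restore 1 mM and power it conservatively. Two comparisons against vehicle at 80% power require about 19 × (SD/effect)² + 1 slices per group. A discounted effect of 0.6 h and an SD of 0.5 h call for 15, but an SD of 1 h calls for 54. Refine both inputs in a pilot of the two lines sharing one virus batch. Then size the blocking experiment separately, for the smallest reversal worth detecting.

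Fourth, budget for fading rhythms. At 10 mM, expect amplitude to drop by about half and some slices to become unscorable. Add roughly 25% there, taking 15 to 19, include 5 mM as a fallback, and report every exclusion.

Fifth, confirm that the clock has slowed before trying to block the effect. Lengthening should last several cycles, reverse on washout, and appear in an independent signal, such as calcium, from the same slices. A constant reporter lag can move phase but cannot change steady-state period.

The evidence for these allowances is limited. The fusion might affect the interaction with CRY1, but other differences between the lines could contribute, so her pilot should decide the final order.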